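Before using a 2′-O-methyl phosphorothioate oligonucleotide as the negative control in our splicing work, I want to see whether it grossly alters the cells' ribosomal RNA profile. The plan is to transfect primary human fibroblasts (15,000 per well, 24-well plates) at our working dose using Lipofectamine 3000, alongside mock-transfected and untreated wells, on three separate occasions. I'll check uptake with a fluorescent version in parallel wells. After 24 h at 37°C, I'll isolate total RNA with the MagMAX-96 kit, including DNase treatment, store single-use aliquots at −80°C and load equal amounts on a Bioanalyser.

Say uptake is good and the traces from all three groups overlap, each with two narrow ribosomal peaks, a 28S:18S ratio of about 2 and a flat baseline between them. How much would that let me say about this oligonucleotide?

A Bioanalyser separates RNA by size, and a total RNA trace is dominated by mature 18S and 28S ribosomal RNA. Cleavage or a large build-up of abnormal species shows up as a shifted ratio, extra peaks or a raised baseline. Degradation during extraction can cause similar changes, so it would be a competing explanation if your traces looked abnormal. Narrow peaks, a ratio near 2 and a flat baseline show that it hasn't happened to any meaningful extent, and it could not plausibly make damaged RNA look intact.

With good uptake and agreement across three occasions, you could therefore say that the oligonucleotide does not grossly alter the ribosomal RNA profile of these fibroblasts at your working dose after 24 hours. The match between mock and untreated wells says the same for the transfection reagent.

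That statement covers the integrity and proportions of the mature RNAs, which turn over across days, and does not extend to their synthesis rate or to splicing. The oligonucleotide would have passed the check you set.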